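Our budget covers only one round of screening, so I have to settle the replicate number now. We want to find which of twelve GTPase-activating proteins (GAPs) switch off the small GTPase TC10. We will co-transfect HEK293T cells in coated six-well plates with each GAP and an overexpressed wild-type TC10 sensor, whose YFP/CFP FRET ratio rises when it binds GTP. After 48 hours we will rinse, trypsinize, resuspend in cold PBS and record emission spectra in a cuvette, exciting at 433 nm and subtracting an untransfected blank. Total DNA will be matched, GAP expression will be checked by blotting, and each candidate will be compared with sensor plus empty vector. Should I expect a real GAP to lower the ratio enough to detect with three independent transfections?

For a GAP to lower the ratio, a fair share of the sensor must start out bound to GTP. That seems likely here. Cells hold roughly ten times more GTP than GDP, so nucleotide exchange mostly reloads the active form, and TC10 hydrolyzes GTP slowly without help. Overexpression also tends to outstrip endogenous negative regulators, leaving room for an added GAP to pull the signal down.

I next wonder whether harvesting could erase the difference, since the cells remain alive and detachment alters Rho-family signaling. Cutting surface proteins and releasing adhesions sends signals inward, and the minutes needed for harvesting are long enough for a GTPase to change state. Should the empty-vector cells switch off, they would read just like cells containing an effective GAP. An abundant sensor might equally ride out the disturbance, and nothing in the protocol lets me choose between these outcomes.

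Only experiment supplies the answer, which, on limited evidence, is that trypsinization alone takes the wild-type TC10 sensor from almost maximal activity down to its floor. Replication cannot recover a difference that has disappeared before measurement.

You should therefore expect little or no decrease in the cuvette, even from a real GAP. I would grow the cells on a coated plate that can be read directly and measure the intact monolayers. Before committing the screen, use a few wells to confirm that the wild-type sensor reads near an active mutant and well above an inactive one. With that range available, three independent transfections will probably reveal the strong GAPs.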